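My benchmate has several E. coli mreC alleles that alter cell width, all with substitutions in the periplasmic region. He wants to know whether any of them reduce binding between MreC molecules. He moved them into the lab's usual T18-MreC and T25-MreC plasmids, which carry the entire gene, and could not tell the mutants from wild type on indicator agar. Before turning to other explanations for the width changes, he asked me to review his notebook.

My main advice was to rebuild the fusions with MreC residues 33–367. Intact MreC can light up the reporter for every allele, including those with real self-interaction defects. Nobody has established why, though bridging by endogenous partners and high local concentration in the membrane are both plausible.

The transmembrane helix occupies residues 14–35, so this fragment sheds the tail and nearly the whole anchor while retaining the membrane-proximal helices that may form the interface. He must resist adding a signal peptide, because the fragment is meant to stay in the cytoplasm.

I wrote out the remaining work for him:

1. Tag the fragment N-terminally with T18 and with T25, and make each allele in both.
2. Establish that the unmutated fragment is strongly positive relative to empty vectors. If it gives nothing, go straight to crosslinking.
3. Grow mutant and wild-type spots together overnight at 30°C on X-gal (40 µg/mL) and IPTG (100 µM). Include the old plasmids for comparison, but don't dismiss a fragment's defect because they look normal.
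4. Blot the negatives to show that the fusions are still present.
5. Take representative hits and non-hits back into full-length, cysteine-free MreC. Engineer a single interface cysteine about 8 Å or less from its copy in the neighbouring subunit, and separately a remote one as a negative control. Make sure each strain keeps its original width phenotype.
6. Expose the cells to 200 µM bismaleimidoethane on ice for 15 minutes, quench, and assess dimer bands relative to wild type. Subunits that have shifted or separated can both yield less dimer.

The crosslinking matters because the plates are qualitative and experience with this approach is limited. I also cautioned him that weaker self-binding can accompany either activation or inactivation, so he must test what each allele does to function independently.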